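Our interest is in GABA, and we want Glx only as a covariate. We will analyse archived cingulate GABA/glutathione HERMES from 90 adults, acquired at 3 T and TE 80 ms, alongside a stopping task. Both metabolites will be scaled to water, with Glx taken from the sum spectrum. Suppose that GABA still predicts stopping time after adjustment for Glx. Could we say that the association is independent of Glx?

Best answer. Many people would suspect a spurious link through a shared creatine denominator, but you are not dividing by creatine. The weaker point is that you are controlling for a quantity through an uncertain stand-in. Regression removes only what the stand-in captures. If it orders people badly, much of the real influence remains and gets credited to whichever correlated predictor is in the model.

Your stand-in is sum-spectrum Glx, and the predictor that could inherit the credit is GABA. Its coefficient might barely move after adjustment even if Glx accounted for much of the association, so you would be claiming an independence that you had hardly tested.

In adults, Glx from the sum can have a higher between-subject coefficient of variation than Glx from the GABA difference spectrum, even though it retains all transients without subtraction. It can also vary with linewidth. One untested explanation is that the weakened signal is confused with neighbours that subtraction removes. Neither version reliably ranks people as short-TE PRESS does, and neither rescaling nor tissue correction can be counted on to fix this.

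Labs disagree, so check your water-scaled values. Before looking at behaviour, calculate both coefficients of variation and linewidth correlations, and inspect frequency drift, which affects difference-spectrum Glx. Prespecify the difference estimate, repeat with the sum as a sensitivity analysis, and include linewidth in both models. Report the adjustment as exploratory, and add same-voxel short-TE PRESS to any follow-up meant to establish independence.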